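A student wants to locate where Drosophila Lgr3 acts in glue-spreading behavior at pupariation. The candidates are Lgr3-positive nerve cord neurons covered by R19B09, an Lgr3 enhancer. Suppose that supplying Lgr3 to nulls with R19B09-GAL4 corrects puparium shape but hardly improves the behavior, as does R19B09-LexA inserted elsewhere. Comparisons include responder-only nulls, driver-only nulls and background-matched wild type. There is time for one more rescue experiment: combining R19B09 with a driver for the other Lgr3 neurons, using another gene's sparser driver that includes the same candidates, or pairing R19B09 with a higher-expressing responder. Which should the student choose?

Correction of puparium shape shows that the responder makes functional Lgr3 and that R19B09 delivers enough of it somewhere. Getting the same result with LexA at another site makes an insertion accident or a GAL4 peculiarity unlikely. It is tempting to conclude that the behavior just needs more cells or more receptor.

But both drivers share the enhancer, and none of the comparisons shows that an animal carrying this rescue arrangement can spread glue normally. Driver-only and responder-only nulls already fail, so additional harm would be invisible in them, while the wild type lacks the transgenes. R19B09 could be restoring the right neurons while also disrupting the behavior, perhaps through excess or mistimed receptor elsewhere in its pattern, or through an effect of the driver constructs themselves. Shape could still be corrected, since it need not depend on the same motor sequence.

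That possibility matters for the last experiment. Adding a driver for the remaining Lgr3 neurons helps if coverage is lacking, but it retains any interference from R19B09, and even success would locate the requirement only broadly. A stronger responder helps if dosage is limiting, which remains possible because shape and behavior could have different thresholds. However, two amplifying expression systems have already failed similarly, and more expression could worsen interference. Either experiment could end with well-behaved controls and the same ambiguous negative.

The sparser driver keeps the candidates while replacing the enhancer and dropping many other cells. It could fail if additional neurons really are required, but it is the only option that escapes the shared risk, and its success would say the most about location.

The student should use the other gene's sparser driver, scoring alongside it siblings that carry driver and responder but retain a functional Lgr3 allele. If the nulls are rescued, that supports action in the shared candidates. If they fail while those siblings behave normally, inadequate coverage or expression becomes the better reading. If the siblings fail too, the manipulation itself is disruptive, and the candidates should stay on the list.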